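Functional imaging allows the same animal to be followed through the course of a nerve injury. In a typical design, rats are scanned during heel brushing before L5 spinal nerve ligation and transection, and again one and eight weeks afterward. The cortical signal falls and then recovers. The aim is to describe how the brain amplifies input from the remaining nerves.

The cortical signal reflects every pathway from the heel, which may again include L5. Its axons can skirt the ligature, carrying sciatic impulses by two weeks and reaching the paw by three to four. Recovery therefore need not mean amplification.

After the last scan, look beneath the knot microscopically for a translucent or white strand. Cut the stump and all regrowth at the original site, rescan, and confirm that sciatic stimulation no longer excites the L5 dorsal root. Assign only the surviving response to spared nerves, remembering that re-cutting may itself alter central excitability.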